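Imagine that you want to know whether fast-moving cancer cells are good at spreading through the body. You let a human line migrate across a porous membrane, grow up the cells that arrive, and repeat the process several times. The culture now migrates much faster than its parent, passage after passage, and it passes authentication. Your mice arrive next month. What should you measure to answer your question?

Above all, compare the selected cells' share of what goes into the mouse with their share of each lesion that comes out. That requires a heritable marker, so spend this month finding one. Look for a difference from the parent in DNA content or copy number, and consider barcoding characterized clones if there is none. Measure the very batch you inject. Later, keep unfixed tissue from every tumor and metastasis, and divide the number of selected-type nuclei by the total number of human tumor nuclei.

Why isn't counting metastases enough? Your membrane let some ordinary cells through, and the mouse now runs a selection of its own. Those ordinary cells may supply nearly all the growth. Months of fast migration cannot rule them out, and neither can authentication, since both populations come from one line.

Because ploidy can change, check ancestry with a second marker, and then assign the behavior to whichever cells you recovered. If the fast cells vanished, they lost in that mixture and that host. To learn whether they can grow alone, purify them, retest migration, and inject them separately.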